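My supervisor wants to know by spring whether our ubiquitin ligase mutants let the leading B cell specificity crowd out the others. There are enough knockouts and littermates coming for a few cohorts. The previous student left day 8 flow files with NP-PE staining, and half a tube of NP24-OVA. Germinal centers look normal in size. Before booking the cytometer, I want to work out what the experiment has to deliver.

If the leader is to gain ground, somebody must have ground to lose. With NP24, or anything above about 17, avidity all but excludes OVA binders. I could miss a real effect, and putting the same antigen into mixed chimeras would not rescue me.

So I need lighter conjugates. I will couple NP-OSu to OVA at 1:1, 5:1 and 10:1, dialyze, and estimate loading as (A430/4230)/(A280/30590), aiming near 3 and 9. Those values are nominal, so a wild-type pilot must show OVA ahead with one and NP ahead with the other, with the runner-up easy to count.

Each genotype then gets each conjugate, in separate groups, at 100 µg intraperitoneally in alum. On day 8 I will measure NP-PE and OVA tetramer binding among live B220+ Fas+ GL7+ splenocytes in parallel tubes. My endpoint is the usual winner divided by the usual loser, per mouse.

I will believe in stronger dominance if the mutants shift in opposite directions with the two antigens. A drift toward NP both times would send me to check naive precursors.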